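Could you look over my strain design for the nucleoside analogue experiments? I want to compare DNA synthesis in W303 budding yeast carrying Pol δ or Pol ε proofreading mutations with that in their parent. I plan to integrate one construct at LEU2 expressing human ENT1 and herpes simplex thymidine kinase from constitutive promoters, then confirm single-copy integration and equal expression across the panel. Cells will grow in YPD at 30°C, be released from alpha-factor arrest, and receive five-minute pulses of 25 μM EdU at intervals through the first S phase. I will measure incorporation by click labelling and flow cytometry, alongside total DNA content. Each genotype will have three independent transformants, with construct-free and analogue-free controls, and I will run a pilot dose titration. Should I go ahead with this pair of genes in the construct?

Budding yeast takes up thymidine poorly and has no thymidine kinase, so each of your genes fills a real gap. ENT1 brings EdU into the cell, and the viral kinase traps it as the monophosphate, which can then be converted to the triphosphate and used alongside the cell's own dTTP. You are leaving normal thymidylate synthesis intact, so replication won't depend on the analogue supply.

The point particular to your panel is what happens once EdU reaches a polymerase. If proofreading removed it appreciably, the mutants could retain more label for the same amount of synthesis. But EdU pairs normally with adenine, and its ethynyl group sits in the major groove where the thymine methyl would be, so I wouldn't expect it to be treated much like a mismatch. A mutant with enlarged dNTP pools could instead dilute the label, though I'd expect little of that from a simple exonuclease defect. I can't exclude small effects of either kind, but you are measuring total DNA through the same S phase, and a large labelling bias would show up as disagreement between the two readouts.

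EdU in DNA can also cause damage signalling and slow growth. That matters chiefly with long exposures, or when cells go on to divide and copy the substituted strands. Cells collected after a five-minute pulse in their first S phase have little opportunity for either. Thymidine in YPD may compete for uptake and phosphorylation, and five minutes is a short time to build up the triphosphate, but your titration will show whether 25 μM gives enough signal. The construct-free and analogue-free controls will tell you how much of that signal is background.

As for the strains, unequal transporter or kinase levels could imitate a replication difference, which your copy number and expression checks address. Proofreading mutants will also pick up secondary mutations during construction, but the same misleading change is unlikely to arise in three independent transformants.

I'm confident this is the right pair of genes. Go ahead and build it as you've designed it.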